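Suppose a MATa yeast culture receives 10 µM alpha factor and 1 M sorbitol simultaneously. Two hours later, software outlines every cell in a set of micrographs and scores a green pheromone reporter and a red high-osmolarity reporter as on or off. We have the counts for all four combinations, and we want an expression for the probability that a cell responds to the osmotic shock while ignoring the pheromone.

The usual estimate divides red-only cells by all cells, which wrongly assumes that every outlined cell is alive. Dead cells stop producing reporter and may fluoresce red anyway.

Let d be the dead fraction, q the chance that a dead cell scores red-only, and p the corresponding chance for a living cell. The observed fraction is R = dq + (1 − d)p, so p = (R − dq)/(1 − d). Even when p is zero, R can be as large as d.

The priority is therefore to shrink d. With this pheromone dose, expect d near one-third in 1 M sorbitol but near one-twentieth in 0.75 M KCl, so repeat the experiment with KCl. Those values may not transfer between strains, and sorbitol alone will not reveal the problem. Measure d under the combined treatment as the fraction stained by 0.01% methylene blue among several hundred cells.

Finally, exclude dead cells by a criterion independent of the reporters. Then p is simply living red-only cells divided by all living cells. Report d alongside it.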